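**Background.** A trend can be trusted to describe a population only if successive samples represent it in the same way. Otherwise, turnover in the sample can create, erase or reverse a change.

Commercial ships collect plankton over decades. The waters that they sample can show no warming even while the surrounding region warms, possibly because routes creep toward colder places. Differences across an ocean easily outweigh a slow rise in temperature.

Ancient dental plaque offers the converse. DNA from an overlooked species, more often found in old material, is assigned to a related gum bacterium. Because the overlooked species lacks certain virulence genes, its relative falsely appears to have gained them lately.

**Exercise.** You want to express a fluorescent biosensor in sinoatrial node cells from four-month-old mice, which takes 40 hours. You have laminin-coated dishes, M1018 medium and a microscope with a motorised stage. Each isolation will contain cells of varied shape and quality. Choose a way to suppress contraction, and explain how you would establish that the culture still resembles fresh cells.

**Solution.** Someone must decide which cells to observe on each occasion. Hunting for good ones alters your route across the dish, and a hardy minority comes to stand for the original population, as one bacterium stands in for another. As at sea, a real change could disappear, and a poor supplement would pass.

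Which supplements are poor has to be learned by experiment. With the customary 10 mM butanedione monoxime (BDM), cells can shorten and round up as in plain medium, though a few stay convincing. About 6.5 µM blebbistatin protects length with a small loss of spindles. Choose 20 µM (S)-nitro-blebbistatin, which protects both. Plate with the drug and 10% serum, then change at four hours to serum-free medium with drug and vector.

Published experience is inconsistent, so verify this by sharing about three isolations among the supplements and a drug-free control. Image random stage positions at 0 and 40 hours. Report midline length, cells per field, and 100 × elongated cells / all cells, including rounded ones.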